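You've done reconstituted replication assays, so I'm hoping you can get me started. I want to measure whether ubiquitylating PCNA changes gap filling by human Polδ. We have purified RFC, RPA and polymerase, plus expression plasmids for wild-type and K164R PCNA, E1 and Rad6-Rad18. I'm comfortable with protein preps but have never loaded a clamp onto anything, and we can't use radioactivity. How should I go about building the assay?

I would use fluorescent primer extension on an end-blocked oligonucleotide, comparing unmodified PCNA with purified monoubiquitylated PCNA. Loading is straightforward, since RFC does it in minutes with ATP, but the clamp slides off free ends.

Anneal a roughly 30-nucleotide, 5′ Cy5-labelled primer to the 3′ end of a 90 to 100-nucleotide template carrying a 3′ biotin. Neutravidin blocks the duplex end, while RPA retains the clamp on the other side. Once extension works, make a true gap with a downstream oligonucleotide and block that end too.

Prepare both PCNAs, E1 and Rad6-Rad18, and buy ubiquitin. Rad18 strongly prefers loaded PCNA, so for preparative amounts it is easier to obtain UbcH5c S22R, which modifies K164 without DNA at about pH 9. Purify the product by gel filtration and check conversion by SDS-PAGE. Include mock-treated wild type and K164R taken through the complete reaction. To use only your existing enzymes, ubiquitylate after loading, starting with 100 nM E1, 500 nM Rad6-Rad18 and 10 µM ubiquitin for 30 to 60 minutes, and check by western blot.

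For extension, start with 25 mM HEPES pH 7.5, 100 mM potassium acetate, 10 mM magnesium acetate, 1 mM DTT, 0.1 mg/ml BSA and 1 mM ATP. Add 10 nM DNA, 50 nM neutravidin, 50 nM RPA, 30 nM PCNA trimer and 10 nM RFC in that order. After five minutes at 30°C, add 100 µM of each dNTP together with 5 nM Polδ, since it degrades primers without nucleotides. Quench samples between 15 seconds and 10 minutes in formamide with EDTA, heat, and run on a 12% urea gel. Use Orange G, because blue dyes interfere with Cy5 imaging.

First omit PCNA and RFC individually, and titrate polymerase down until full extension depends on both. Then compare the full-length fraction over time. Use mock-treated wild type as the baseline, since K164R itself seems to impair PCNA in fission yeast. Evidence is mixed and may not apply to human PCNA, so check that your two unmodified clamps support equal extension. Any effect of ubiquitylation may be small, so try primed M13 if the short template fills too quickly to reveal processivity changes.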